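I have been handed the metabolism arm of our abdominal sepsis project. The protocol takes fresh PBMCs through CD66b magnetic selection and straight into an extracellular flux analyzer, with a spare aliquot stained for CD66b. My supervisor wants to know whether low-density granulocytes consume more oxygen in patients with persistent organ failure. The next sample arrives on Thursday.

The analyzer sums everything in a well, so I need to know what I am plating. Selection from septic PBMCs can bring along monocytic cells that are CD66b-low, CD14⁺ and CD15⁻. My spare aliquot would score them as positive, just like the CD66b-high granulocytes. Since monocytes respire much more than mature neutrophils, extra monocytes could produce exactly the difference we hope to see.

That makes CD14 essential. I will run it on every input and product, together with CD66b, CD15, CD11b, CD33, HLA-DR and a viability dye. I need fluorescence-minus-one tubes for the thresholds and a scatter gate generous enough for monocytes. Then I can read each patient's two fractions from live singlets on a CD66b/CD14 plot, with CD15 as corroboration.

I cannot borrow an expected fraction, because the evidence is too sparse. As our question concerns granulocytes specifically, I will deplete CD14⁺ cells before selection and verify the result. Any wells that remain mixed will go into my records as enriched CD66b⁺ cells, with both proportions attached.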